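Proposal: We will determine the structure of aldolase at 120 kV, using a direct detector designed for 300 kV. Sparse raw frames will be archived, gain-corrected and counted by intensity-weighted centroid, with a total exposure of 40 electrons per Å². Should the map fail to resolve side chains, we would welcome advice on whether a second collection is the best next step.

Review: The plan locates every event by its balance point, whatever its shape. Any such estimate is displaced by weak signal lying mostly on one side. At 120 kV, roughly a quarter of events can cover five or more pixels, and their outlying charge, probably backscatter, draws the centroid off the entry point. A second collection would inherit the same blur.

Recount the archive first. For those large events, even the brightest pixel is clearly better than the centroid, but the best choice is to add 1/N to each of the event's N pixels. Retain sub-pixel centroids for smaller events, and confirm the cutoff and ranking on your camera. With alignments fixed, look for roughly a fifth more signal-to-noise at half Nyquist. Then repeat everything from motion correction, since a small protein may gain mainly through better alignment.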